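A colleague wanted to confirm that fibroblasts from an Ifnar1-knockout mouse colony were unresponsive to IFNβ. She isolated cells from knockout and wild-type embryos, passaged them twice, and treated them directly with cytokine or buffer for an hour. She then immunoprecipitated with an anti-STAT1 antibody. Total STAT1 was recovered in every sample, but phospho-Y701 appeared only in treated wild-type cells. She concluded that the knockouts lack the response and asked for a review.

The precipitated protein is endogenous STAT1 from cells that were never transfected. Receptor-independent Y701 phosphorylation is a concern when STAT1 is overexpressed from a plasmid, where it can sometimes disguise a signaling defect. Her cultures contain no such excess, so the straightforward reading holds. The buffer lanes establish the baseline, wild type shows that the cytokine worked, and total STAT1 confirms recovery. She should normalize phospho-Y701 to total STAT1, replicate as usual, and report that the knockouts show no detectable response.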